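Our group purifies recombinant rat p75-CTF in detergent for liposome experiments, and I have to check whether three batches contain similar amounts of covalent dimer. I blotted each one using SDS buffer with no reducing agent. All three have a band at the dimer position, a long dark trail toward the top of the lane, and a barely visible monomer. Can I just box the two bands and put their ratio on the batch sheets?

Not yet, because the trail contains protein that your boxes would miss. When p75-CTF is run without reductant, material that belongs in the monomer band can end up spread along the lane, most likely as aggregates. A batch can therefore look largely dimeric when it isn't, and the error need not match between batches.

What helps is a little reductant. Make your SDS buffer with 1% β-mercaptoethanol, a fifth of the standard strength. The transmembrane Cys257 link can withstand this while the smear clears. Avoid DTT as a replacement, since 20 mM can already split the purified dimer.

That recipe rests on experience in a single laboratory, so test it on your detergent preparation. Divide one batch among 0%, 1% and 5% buffers and leave gaps between the lanes. At 1%, the monomer should emerge and the dimer should stay. Back off if you lose dimer, or add slightly more if the trail lingers. Also check that complete reduction collapses the upper band.

Then process all three batches with matched heating and waiting times. Record the β-mercaptoethanol percentage beside each ratio, and treat the number as a comparative index rather than absolute dimer content.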